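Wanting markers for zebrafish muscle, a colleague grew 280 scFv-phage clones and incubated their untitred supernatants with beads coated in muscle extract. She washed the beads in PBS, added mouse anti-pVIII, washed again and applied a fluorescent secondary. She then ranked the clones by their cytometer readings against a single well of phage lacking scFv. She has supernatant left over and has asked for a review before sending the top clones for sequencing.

The ranking may partly reflect how much phage each culture made. Some phage remain stuck to beads through PBS washes, and anti-pVIII stains them along with true binders. A single control well cannot show how this background changes with titre.

The main change I recommend is to drop the wash before the primary. Free phage left in the well probably compete for spare antibody, so the richest supernatants also remove the most. This explanation has not been tested, and the benefit is known from only one system, so she should verify it with fish extract.

To do so, she should process control phage at 10^8, 10^9 and 10^10/mL both ways, extending the range if her yields require it. The better workflow is the one with the more level and reproducible background. A known binder, if available, would show whether enough signal survives. Any later increase in anti-pVIII calls for the same check.

If the controls support the change, she should repeat the screen. The extract should be covalently coupled to 300 nm carboxyl magnetic beads and checked with antibodies to known muscle proteins. Each well gets 40 µL of beads, with about 200 ng of protein, plus 100 µL of supernatant, and stays at 4°C overnight. Next morning, anti-pVIII goes directly into the wells at 1 µg/mL, with no preceding spin or buffer change, for an hour of shaking at room temperature.

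She can then centrifuge at 8,000 × g for 10 minutes, adapted to her plates, discard the supernatant and give one PBS wash. After staining with anti-mouse secondary at about 4 µg/mL, she should divide the geometric mean of 10,000 events by the average for the control dilutions.

A ratio of two is a reasonable if arbitrary pass mark. Passing clones still need titring, sequencing and staining on muscle sections, since abundant antigen, high yield or good display can each brighten a well.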